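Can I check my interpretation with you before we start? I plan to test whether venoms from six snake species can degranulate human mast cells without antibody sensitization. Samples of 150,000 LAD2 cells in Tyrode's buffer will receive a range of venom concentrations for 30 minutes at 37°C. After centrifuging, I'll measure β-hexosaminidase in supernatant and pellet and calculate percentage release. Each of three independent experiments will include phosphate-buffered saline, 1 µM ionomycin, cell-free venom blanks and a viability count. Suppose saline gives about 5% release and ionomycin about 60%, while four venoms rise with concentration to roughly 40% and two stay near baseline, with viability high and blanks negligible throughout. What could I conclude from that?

You could conclude that four of the six venoms cause concentration-dependent degranulation of LAD2 cells without antibody sensitization, while the other two cause little or none at the concentrations tested within 30 minutes.

The main alternative with venoms is that membrane-damaging components simply spill β-hexosaminidase from broken cells. To raise release from 5% to 40% that way, however, roughly a third of the cells would have to lyse, which doesn't fit your high viability counts. The negligible cell-free blanks likewise show that the venoms' own enzyme activity or colour isn't supplying the signal.

Your other controls make the result easy to read. Release of 5% with saline indicates quiet, intact cells, and 60% with ionomycin confirms that they can secrete well, so the two negative results aren't due to unresponsive cells. Expressing release as a fraction of supernatant plus pellet also corrects for modest differences in cell number. The active venoms give about 35 percentage points above baseline, or roughly two-thirds of the net ionomycin response, which is substantial.

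Because you added no IgE, the response doesn't require prior sensitization with venom-specific antibody. Identifying the responsible components or receptor would be a separate experiment. For this one, plot each venom's concentration-response curve with the mean and spread of the three independent experiments, and report viability alongside it.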